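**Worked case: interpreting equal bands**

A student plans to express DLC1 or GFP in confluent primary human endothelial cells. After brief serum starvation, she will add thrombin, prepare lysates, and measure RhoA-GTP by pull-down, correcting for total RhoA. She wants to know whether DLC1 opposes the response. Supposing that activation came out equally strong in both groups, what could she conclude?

Begin with what the number contains. It adds together contributions from many locations, and whenever only one contribution changes, the steady ones pull the apparent effect toward zero.

Perception researchers meet this with questionnaires. When a real and a rubber hand are stroked together, using a wrong-sided rubber hand reduces the sense of owning it, while touch is still felt on both. Averaging the two answers can obscure the loss of ownership.

Here the sensitive item is Rho at the basal membrane, and it is being averaged with Rho everywhere else. Equal bands would show that bulk activation survives. Concluding that DLC1 has no effect would risk a false negative, because in primary endothelium it can essentially abolish basal activation and leave the total undiminished.

She should measure that pool separately, using total internal reflection fluorescence (TIRF) and dT-2xrGBD, a sensor recruited to endogenous active Rho. The sensor moves without brightening, so isolating the basal plane is essential. She should normalise each cell to its prestimulus mean and compare constructs about 2 minutes after thrombin, across at least three experiments. A flat DLC1 trace, with rising GFP and catalytically dead controls, would turn her equal bands into support for local inhibition.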